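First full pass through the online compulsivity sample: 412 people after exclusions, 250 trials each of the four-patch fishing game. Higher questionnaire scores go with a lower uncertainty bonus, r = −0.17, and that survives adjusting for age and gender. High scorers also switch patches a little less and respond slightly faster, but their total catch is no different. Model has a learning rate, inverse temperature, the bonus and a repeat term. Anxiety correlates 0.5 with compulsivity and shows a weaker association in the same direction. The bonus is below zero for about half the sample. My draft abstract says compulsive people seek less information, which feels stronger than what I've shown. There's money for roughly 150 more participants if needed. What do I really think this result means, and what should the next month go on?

My best guess is that high scorers are a little more repetitive, and the model may be calling that a lower uncertainty bonus. Less switching and faster responses both fit. With half the bonuses negative, "lower" could also mean more avoidance, and I haven't isolated information seeking or shown any cost to catch.

I have three readings to separate, likeliest first:

- Repetition is leaking into the bonus. Recently chosen patches are the least uncertain, so any habit outlasting my repeat term looks like uncertainty avoidance. If so, a decaying choice trace should absorb the association.
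- High scorers really avoid uncertainty. The association should then survive the trace and appear on switch trials, as a preference for better known patches at matched value and trace strength.
- The effect reflects general distress or careless responding. I'll enter anxiety alongside compulsivity, since its weaker correlation doesn't establish specificity, and repeat the analysis with stricter attention checks, since rushing can inflate symptom scores.

Week one goes on those checks, the switch destinations and a regression on the last six choices and rewards. In week two, I'll fit the trace model hierarchically, with compulsivity predicting the bonus and both the trace's weight and its update rate, since habits could be stronger or longer lasting. I'll also check whether the result holds with a simple alternative bonus, the number of distinct other patches tried since each was last chosen. Week three is for recovery, especially simulating people who differ only in trace weight or rate and seeing whether my original model, or the new one, manufactures something like −0.17. Week four goes on rewriting and preregistering the follow-up.

I'll hold the money until then. Another 150 people would give only about 55% power to replicate this correlation, and I'd need about 270 for 80%. If the effect survives or the models are inseparable, the better purchase is a task with forced samples and short versus long horizons, which tests whether people seek information when it's useful. Reinviting high and low scorers would stretch the budget. If the trace absorbs the effect, I have a paper about perseveration.

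For now, the abstract should say, "Higher self-reported compulsivity was weakly associated with a lower tendency to choose uncertain options, with no detectable difference in earnings."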